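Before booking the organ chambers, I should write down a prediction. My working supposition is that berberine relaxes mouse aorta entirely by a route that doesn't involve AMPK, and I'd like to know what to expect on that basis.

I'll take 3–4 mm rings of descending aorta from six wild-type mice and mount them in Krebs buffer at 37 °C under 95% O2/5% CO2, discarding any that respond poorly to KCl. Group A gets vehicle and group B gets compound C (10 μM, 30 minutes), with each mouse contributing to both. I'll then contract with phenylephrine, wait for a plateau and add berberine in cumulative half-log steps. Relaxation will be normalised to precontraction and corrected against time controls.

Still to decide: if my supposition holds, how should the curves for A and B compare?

Let's start with what the transducer sees, which is force: phenylephrine's drive minus whatever opposes it. Berberine could lower that force by blocking α1 receptors, limiting calcium entry or releasing endothelial nitric oxide, and the trace won't tell us which. If AMPK plays no part, inhibiting it removes nothing berberine needs. So we ask whether compound C could separate the curves some other way.

One possibility is the starting tone. Compound C inhibits several kinases besides AMPK and may weaken the phenylephrine contraction. A weakly contracted ring is easier to relax, which normalising doesn't fully correct, so B could move leftward. A large shift would need a substantially lower plateau, though, and we will see that in the raw force before adding any berberine. If it happens, we adjust phenylephrine to match tone. Any gradual fade is covered by the time controls, provided B's also contain compound C.

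Another possibility is that compound C happens to block berberine's real route, shifting B rightward and mimicking AMPK dependence. To do much, it would have to hit a step carrying a large share of the relaxation. We have no particular reason to expect that, especially as direct α1 antagonism, a likely contributor against phenylephrine, needs no kinase.

Now imagine the supposition is wrong. If AMPK carried much of the response, B should shift rightward or relax less. We could miss that if inhibition were poor, or if the AMPK contribution needed endothelium we had damaged, since KCl only tests the muscle. An acetylcholine check and a phospho-ACC blot would help us interpret overlap, but neither changes the prediction.

So we write down that A and B should essentially superimpose, with concentration-dependent relaxation of similar EC50 and similar maximum at comparable precontraction. That result would support AMPK independence without proving it.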